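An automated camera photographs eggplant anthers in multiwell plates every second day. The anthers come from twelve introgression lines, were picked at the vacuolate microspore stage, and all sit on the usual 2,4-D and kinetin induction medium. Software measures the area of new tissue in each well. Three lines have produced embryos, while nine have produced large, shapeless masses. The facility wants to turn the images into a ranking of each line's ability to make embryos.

The usual approach ranks lines by growth or embryo count on the shared medium, which mistakes a response to one recipe for a fixed ability.

Consider how an image arises. Staging supplies microspores capable of changing course. Genotype and medium together then influence whether the anther yields embryos or callus. Tissue area adds both outcomes together, and even a clean embryo count describes only that pairing of genotype and medium. More photographs or wells cannot reveal what another pairing would do.

It follows that the medium must vary within each line. Give each three replicates of 15 anthers on the present recipe and three on half-strength MS with vitamins (2.2 g/L), 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, without auxin. Incubate all for eight days in darkness at 35 °C, then at 25 °C under 16-hour days. Label callus and embryos separately, and section some early globules to check the labels.

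Callus-only lines may show direct embryos within a month, although support beyond one family is lacking. Report each line's yield on each medium.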